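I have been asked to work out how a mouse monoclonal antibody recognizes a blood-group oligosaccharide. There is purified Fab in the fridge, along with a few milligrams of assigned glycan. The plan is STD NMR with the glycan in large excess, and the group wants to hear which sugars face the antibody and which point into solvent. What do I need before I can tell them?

I need evidence that each sugar could have given a signal. STD subtracts one spectrum from another, so a peak lost in noise has no measurable value, and I might wrongly call it solvent-facing. The known example is human galectin-4, which broadens away the internal galactose of linker-bearing lacto-N-neotetraose. My Fab needs its own check.

I'll superimpose unfiltered proton spectra of free glycan and glycan with Fab at the STD ratio, keeping field, buffer and temperature identical. Marked broadening of particular peaks, only with Fab, would discredit the entire percentage map. I could then describe those protons as probable participants, list clear STD separately, and leave anything broad beforehand unassigned as to contact.

Is that sure to work? I can rely on the overlay to show which peaks stay sharp enough to interpret. The qualitative description is a workable inference, but broadening might come from just a minor complex, so it won't rank the sugars. I'll call a sugar with no STD a poor contact only after seeing it stay sharp with Fab.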